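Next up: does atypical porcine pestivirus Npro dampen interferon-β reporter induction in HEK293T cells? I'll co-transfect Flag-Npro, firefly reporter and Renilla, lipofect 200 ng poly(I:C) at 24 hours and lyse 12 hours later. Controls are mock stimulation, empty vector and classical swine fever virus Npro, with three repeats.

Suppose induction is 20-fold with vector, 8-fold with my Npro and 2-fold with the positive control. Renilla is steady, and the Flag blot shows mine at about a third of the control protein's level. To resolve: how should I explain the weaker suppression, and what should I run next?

My Npro cuts induction by 60%, against 90% for the classical swine fever virus protein. Steady Renilla argues against toxicity, poor transfection or a general shutdown of expression.

Could human cells be giving a misleading picture of a pig virus protein? The pathway from double-stranded RNA sensing to IRF3 is well conserved, and the positive control, also from a pig virus, works strongly in these same cells. Host mismatch is therefore an unlikely explanation for the gap, and HEK293T cells are suitable for this comparison.

The blot offers a more direct explanation. With only a third as much protein, weaker suppression is expected even if the two are equally potent. I can't simply multiply the effect by three, because inhibition saturates and the control is already near its limit. They need comparing at equal protein levels.

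I'll titrate both plasmids, taking the control down through roughly a third and a tenth of its current dose and mine upwards, with total DNA held constant using empty vector. I'll keep the stimulation and three repeats, blot the same lysates, and plot induction against Flag signal. Overlapping curves would mean that abundance explains the gap, while less suppression at matched levels would mean that mine is less potent.

For now, atypical porcine pestivirus Npro dampens interferon-β reporter induction in HEK293T cells, its weaker effect may simply reflect lower expression, and the expression-matched titration comes next.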